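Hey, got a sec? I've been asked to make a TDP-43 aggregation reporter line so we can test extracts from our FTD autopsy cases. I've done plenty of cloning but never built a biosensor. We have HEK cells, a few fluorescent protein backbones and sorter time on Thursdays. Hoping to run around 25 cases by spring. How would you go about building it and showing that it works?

I'd copy a published design, fusing TDP-43's C-terminal region (roughly residues 262 to 414) separately to a FRET pair such as mClover3 and mRuby3. Ask about existing lines too, since borrowing could save two or three months.

Introduce both constructs by lentivirus, sort single double-positive cells and keep single-colour lines for compensation. Screen about twenty clones for diffuse fluorescence and strong seeding, as the brightest often aggregate spontaneously.

Lipofect sonicated sarkosyl-insoluble extract from confirmed FTLD-TDP cortex, which usually beats crude homogenate, and measure FRET by flow at 72 hours (seed Mondays for your Thursdays). Arrange human-tissue biosafety approval first.

I'd be convinced by a dose response, negative control and tauopathy brains, and signal loss after TDP-43 immunodepletion. Then run your cases blinded in triplicate, recording pathological subtype, since subtypes can seed differently.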